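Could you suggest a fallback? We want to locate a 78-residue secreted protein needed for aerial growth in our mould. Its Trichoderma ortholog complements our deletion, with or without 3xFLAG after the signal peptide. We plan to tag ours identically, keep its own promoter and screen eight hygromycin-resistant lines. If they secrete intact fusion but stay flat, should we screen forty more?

Your confidence in this tag is borrowed from a different protein. An attachment brings bulk and charge, and what those disturb depends on the carrier. A kinase can work with either of two purification tags, while a version differing by one residue works with only one, possibly because the tags affect stability or pairing differently.

You would be adding about 22 mostly charged residues to just 78. If that disables the protein, forty more lines will be forty more flat colonies.

Orthologs that replace each other need not tolerate the same tag. For reasons still unknown, one can stay active while the other loses everything, even in the correct compartment. So if several secreting lines fail while the untagged gene rescues, change the construct. Pilot a single Strep tag and another position against wild type, the deletion and the untagged complement. All may fail, so maintain the working tagged ortholog and image it as a declared surrogate. Check its location by fractionating wild-type cultures and blotting for the untagged native protein.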